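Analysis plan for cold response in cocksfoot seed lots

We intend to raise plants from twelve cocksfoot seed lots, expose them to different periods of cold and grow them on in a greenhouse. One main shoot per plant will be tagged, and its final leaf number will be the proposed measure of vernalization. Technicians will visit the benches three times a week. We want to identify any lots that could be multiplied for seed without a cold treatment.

Heading will be recorded on every plant alongside leaf number. In greenhouse-grown timothy clones, leaf totals usually stay close to constant even where cold strongly accelerates heading or is necessary for it. This has not been established for cocksfoot or for seed-raised plants, but the extra observation costs little, and an unchanged count could otherwise lead us to withhold cold from a lot that needs it.

1. We will borrow a schedule that works for timothy. Vegetative plants will receive 2, 10, 12 or 15 weeks at 6/4 °C in 8 h days, and controls will stay at 20/15 °C in 12 h days. Lots with known behaviour will be included as references where available.

2. Starts will be staggered so that chilled and unchilled plants enter long days together and share the same benches.

3. Plants will grow for about 100 days at 20/15 °C under 16 h days, and every result will state this photoperiod. The choice follows timothy, in which 12 h prevents flowering and 20 h can disguise a cold requirement.

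4. Technicians will date the first head on each plant and score main and side tillers as vegetative, elongating or generative. Stem extension alone will not count as flowering.

5. For each lot and treatment, we will report the proportion heading, the heading dates and, separately, the plants that never head.

6. The trial will be repeated. Lots that never head will be retested at 20 h, with conclusions restricted to that day length.

7. Leaf number will be compared with heading. If it falls wherever cold promotes heading, we will retain it as a supporting measure. If it stays flat while heading responds, we will drop it.

Lots that head only after chilling, or sooner or more fully with it, will receive cold before multiplication. We will omit cold only for lots that head equally quickly and completely without it in both runs.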